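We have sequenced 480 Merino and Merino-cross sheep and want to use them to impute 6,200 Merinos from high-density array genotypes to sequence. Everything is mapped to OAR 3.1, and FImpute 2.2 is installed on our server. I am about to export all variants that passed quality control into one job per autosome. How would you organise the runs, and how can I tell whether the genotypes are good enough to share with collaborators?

Change the export first: omit chromosome 10 at 70–74 Mb from the reference genotypes, target genotypes and map, and renumber the marker indices. This interval combines very dense sequence variation with sparse array coverage and can crash the entire chromosome. Support for this is thin, and your panel may differ, so examine your own data too.

Count variants and chip markers in consecutive 1-Mb bins, comparing each with its chromosome's median. Label marker-poor bins, particularly variant-rich ones. If another job dies, take out its most extreme labelled block before requesting more memory.

Leave in, but label, the major histocompatibility complex at roughly 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and near chromosome ends as well.

To assess quality, hold out each fifth of the sequenced Merinos in turn, mask them to the chip and impute them. Plot the mean correlation with their real genotypes per bin, since chromosome averages conceal local failures. Tell collaborators that bins under about 0.7 are unreliable and omitted intervals are untested.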